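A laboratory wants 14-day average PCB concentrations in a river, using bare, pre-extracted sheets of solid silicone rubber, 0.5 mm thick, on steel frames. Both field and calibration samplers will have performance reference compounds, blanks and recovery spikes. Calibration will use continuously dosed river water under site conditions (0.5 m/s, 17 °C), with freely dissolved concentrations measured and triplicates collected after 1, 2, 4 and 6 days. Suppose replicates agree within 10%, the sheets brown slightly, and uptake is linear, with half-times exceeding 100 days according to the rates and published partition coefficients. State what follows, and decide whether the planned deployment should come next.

A half-time above 100 days corresponds to an exchange rate constant below 0.007 per day. After 14 days, a sheet will therefore have reached at most about 9% of equilibrium, and its uptake will fall less than 5% below the linear prediction. That is smaller than the tolerance on replicate agreement. The sheets should remain integrative, so the average freely dissolved concentration is the blank-corrected mass divided by the sampling rate and exposure time. Even a twofold overestimate of the partition coefficients would raise the shortfall only to about 9%.

Extending six days of calibration to fourteen also requires that the sampler remain essentially unchanged. Solid silicone does not appreciably degrade in river water over two weeks, and a bare sheet has no membrane to rupture or liquid phase to leak. Pre-extraction removes the oligomers that could interfere with analysis, while blanks and spikes cover contamination and extraction losses. Depletion or binding to organic matter could have distorted the calibration, but dosing was continuous and the freely dissolved concentration was measured.

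The browning probably reflects early biofilm or natural organic matter. It produced no evident curvature over six days, although further growth could slow uptake during the second week. The river may also depart from the calibration flow and temperature. These are real risks, but they alter mass transfer, which is what the performance reference compounds on the field sheets track. Compounds as strongly retained as the target PCBs will dissipate too little to be informative, so any adjustment will rest, as usual, on the lighter members of the reference set. Because calibration already used river water under site conditions, that adjustment is likely to be modest. A longer tank exposure would add little, since it would not necessarily reproduce fouling in the river.

The results support using the calibrated rates to estimate 14-day averages of freely dissolved PCBs. The deployment should go ahead as planned.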